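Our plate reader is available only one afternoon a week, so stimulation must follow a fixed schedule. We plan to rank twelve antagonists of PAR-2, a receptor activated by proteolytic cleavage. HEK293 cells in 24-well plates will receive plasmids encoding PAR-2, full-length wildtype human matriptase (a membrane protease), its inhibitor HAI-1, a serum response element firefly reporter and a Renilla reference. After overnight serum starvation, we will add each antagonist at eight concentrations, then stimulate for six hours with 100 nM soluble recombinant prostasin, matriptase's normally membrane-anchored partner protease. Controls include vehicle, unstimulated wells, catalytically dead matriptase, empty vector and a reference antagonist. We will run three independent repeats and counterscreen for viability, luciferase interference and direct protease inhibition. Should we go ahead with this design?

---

Wildtype matriptase can activate itself, so it could cleave PAR-2 overnight, before any antagonist arrives. Cleavage is irreversible, and we would then start with desensitized cells and accumulated luciferase. But we are coexpressing HAI-1, which restrains that activity as well as helping matriptase reach the surface. Comparing unstimulated wildtype wells with dead matriptase and empty vector will reveal whatever background remains, so the design already handles this.

HAI-1 also inhibits prostasin, which raises the possibility that it will soak up our stimulus. If a well holds about half a milliliter, 100 nM gives us 50 picomoles, or thirty trillion molecules. Even allowing three hundred thousand cells a million HAI-1 molecules each, prostasin would be in roughly hundredfold excess. The inhibitor can therefore control matriptase in its own membrane without neutralizing the added protease. That abundance should also help compensate for the missing anchor, which normally concentrates prostasin near its partner.

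The reporter responds to many inputs besides PAR-2, and proteases can have other substrates. However, starvation lowers the growth factor background and removes serum protease inhibitors, while the reference antagonist shows how much of the response depends on the receptor. A compound could also dim the signal by killing cells, inhibiting luciferase or blocking a protease, but we counterscreen for each of those.

Six hours of stimulation gives the tethered ligand a long time to compete with a reversible antagonist, and its local concentration is high. Our potencies may therefore look weaker than they would in a brief peptide assay. Still, all twelve compounds are added first and face the same challenge, so their order will reflect how well they block sustained protease signaling, which is a relevant basis for ranking them. The fixed weekly schedule keeps that exposure consistent across repeats.

I am fairly confident that none of these effects will undermine the ranking, and we should go ahead as planned.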